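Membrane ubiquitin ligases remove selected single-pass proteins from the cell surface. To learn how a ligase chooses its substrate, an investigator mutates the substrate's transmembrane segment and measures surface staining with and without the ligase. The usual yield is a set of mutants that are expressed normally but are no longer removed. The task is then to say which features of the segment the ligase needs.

Most people would first map these mutations onto a helix and call them a recognition motif. However, a substitution can interfere in a segment that only needs to be permissive, even when the change is conservative, reproducible and ligase-specific. Before claiming a requirement, replace the whole hydrophobic segment with polyvaline of equal length, keeping its boundary anchors, flanking regions and cytoplasmic lysines. Confirm comparable surface expression and repeat the assay. If downregulation persists, the replaced side chains are dispensable. If it is lost, a requirement is supported, especially when another ligase still removes the construct.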